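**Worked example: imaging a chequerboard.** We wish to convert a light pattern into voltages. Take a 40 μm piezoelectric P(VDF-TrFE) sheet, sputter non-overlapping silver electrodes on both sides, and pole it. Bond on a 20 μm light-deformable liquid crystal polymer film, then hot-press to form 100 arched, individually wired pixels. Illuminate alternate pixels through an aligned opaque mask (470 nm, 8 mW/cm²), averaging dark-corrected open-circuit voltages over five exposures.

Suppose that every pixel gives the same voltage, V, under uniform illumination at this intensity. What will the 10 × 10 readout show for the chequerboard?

Each lit pixel receives the same intensity as it did under uniform illumination, so its arch should deform and generate charge in much the same way. What I need to decide is whether the shared sheet passes an appreciable part of that response to its dark neighbours, which the uniform test would not reveal.

I'll take charge first. P(VDF-TrFE) is an excellent insulator, and the pixels have separate electrodes and wires, so there is no useful conducting path between them. Some capacitive coupling remains, but the sheet is only 40 μm thick, whereas pressed, individually wired arches are presumably millimetres across. Coupling over that distance should be weak compared with the response at a pixel's own electrodes.

Stress could also travel, since a moving arch tugs on the material at its feet. However, the light produces strain locally, and a thin arch accommodates it mainly by changing its own curvature. To erase the pattern, a dark arch would have to strain nearly as much as a directly driven one, and I would expect only a small fraction of that through the flexible material between them.

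Finally, light or warmth could spread beyond the mask openings. An aligned opaque mask confines stray light largely to the edges. This intensity should warm the film by only a few degrees, and heat spreads roughly a millimetre over several seconds, so that too should mostly affect the borders. Dark correction and averaging won't remove these small couplings, but none looks large enough to confuse lit and unlit pixels.

I expect the readout to reproduce the chequerboard, with the 50 illuminated pixels reading close to V and the 50 masked pixels reading close to zero, alternating along every row and column. Small residual signals in the dark pixels should leave the pattern clear.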